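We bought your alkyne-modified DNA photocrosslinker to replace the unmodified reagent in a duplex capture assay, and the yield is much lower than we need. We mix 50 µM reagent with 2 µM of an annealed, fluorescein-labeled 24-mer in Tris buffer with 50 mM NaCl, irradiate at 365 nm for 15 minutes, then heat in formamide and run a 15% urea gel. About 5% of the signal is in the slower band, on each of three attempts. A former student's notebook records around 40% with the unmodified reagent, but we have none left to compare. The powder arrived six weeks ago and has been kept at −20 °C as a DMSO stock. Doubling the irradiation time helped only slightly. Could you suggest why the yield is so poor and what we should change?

The small gain from doubling the exposure suggests that you are running out of usable reagent or reactive sites. My first suspect is too little dissolved, active reagent, although the alkyne version may also be inherently less efficient. I would check these in order:

1. The reagent may be precipitating or being used up. Warm and fully redissolve the stock, then add it last, to about 5% DMSO. Spin a DNA-free dilution and compare its absorbance before and after, as a drop indicates precipitation. Try three 10-minute exposures with fresh reagent before each. A stepwise rise points to depletion. Six weeks frozen is usually fine, but use fresh material if the stock has seen much light or repeated thawing.

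2. The duplex may offer few productive sites. If your reagent is a psoralen, it strongly prefers 5′-TA steps, and monoadducts run close to the free strand. Confirm that the student used the same sequence, and try a control duplex with several such steps. Check annealing on a native gel, and use a 1.2-fold excess of the unlabeled strand.

3. The modification may weaken binding. Try 25, 50 and 100 µM, as solubility allows, and equilibrate for 15 minutes in the dark before irradiating on ice. If the reagent is cationic, lowering NaCl to 10 to 20 mM may help.

4. The light may be too weak, although doubling the time should then have at least roughly doubled the yield. Measure the output if you can, and irradiate open samples 1 to 2 cm from the source.

The most informative step is to obtain a little unmodified reagent and run both side by side, with a dark control. If both give about 5%, look to the duplex or lamp. If only the unmodified reagent approaches 40%, send us the gel and lot number so we can investigate. Meanwhile, you could gel-purify the crosslinked product, or use the unmodified reagent with a biotinylated strand if you only need the alkyne for capture.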